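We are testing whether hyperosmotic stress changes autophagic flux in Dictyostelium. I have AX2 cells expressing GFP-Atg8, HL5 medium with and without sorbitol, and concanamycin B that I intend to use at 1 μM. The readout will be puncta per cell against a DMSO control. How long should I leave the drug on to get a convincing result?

Most people wait for strong accumulation in healthy-looking AX2, but that cannot show whether the added puncta depend on autophagy. Concanamycin can eventually change counts even in cells without autophagosomes, possibly before lysosomes are fully blocked.

Put your reporter into an AX2-derived atg1 knockout. Treat both strains with drug or DMSO, with and without sorbitol, for 30, 60, 90 and 120 minutes on three separate days. Follow neutralization in cells loaded overnight with FITC-dextran and TRITC-dextran.

Calculate Δ = mean puncta with drug − mean with DMSO. Your shortest usable exposure is where lysosomes are impaired and AX2 Δ is consistently positive. Your longest ends where knockout Δ starts to shift, or earlier if counts saturate or cells decline. Pick one time between them for both media, even at the cost of signal. Ninety minutes is plausible but poorly supported, so verify at your chosen time that the knockout's confidence interval excludes a shift that could explain your sorbitol effect.

If nothing fits, change the dose or drug. Otherwise, compare log2(drug mean/DMSO mean), also reporting Δ and both means.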